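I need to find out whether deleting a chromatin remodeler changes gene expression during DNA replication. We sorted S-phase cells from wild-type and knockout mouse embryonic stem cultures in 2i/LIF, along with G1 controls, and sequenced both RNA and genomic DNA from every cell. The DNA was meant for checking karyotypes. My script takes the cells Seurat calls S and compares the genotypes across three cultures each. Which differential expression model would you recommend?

First replace the Seurat filter with staging from your DNA. Its fallback label, G1, can capture over half of genuine S-phase cells like yours, leaving a few mostly early cells labeled S. Call replicated bins against the G1 controls, compute 100 × replicated bins / analyzed bins, and retain cells at 10–90%. Exact mislabeling rates are uncertain, so check yours against this score, and derive any staging markers from it too. Then sum counts by culture within matched score intervals and test genotype in each interval with edgeR.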